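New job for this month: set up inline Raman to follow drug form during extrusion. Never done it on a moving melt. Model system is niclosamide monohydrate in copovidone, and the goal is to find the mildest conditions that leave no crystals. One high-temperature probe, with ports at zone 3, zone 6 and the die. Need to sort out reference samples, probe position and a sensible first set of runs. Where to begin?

Begin offline with references for three drug forms: monohydrate, anhydrate and amorphous drug in copovidone. Niclosamide loses water well below extrusion temperatures and the anhydrate melts near 230 °C, so disappearing hydrate bands don't prove dissolution. Make the anhydrate by oven drying and the dispersion by rapid solvent evaporation, and verify both by XRD. Add plain polymer and dispersions spiked with 1 to 10% crystals. Record hot spectra too, since bands shift, but measure spiked samples quickly before they dissolve.

Put the probe at the die first, flush with the wall, where the full channel gives a steady signal. Repeat selected runs at zones 6 and 3 later to locate the changes, expecting noise from partial fill and passing flights. Try 785 nm and 10 to 20 seconds per spectrum, shielded from room light.

Run polymer alone, then 20% drug at 150 rpm and fixed feed, stepping from 180 to 140 °C in 10 °C steps as torque allows. Wait three residence times each, then vary speed and feed around the point where crystals appear. If even 180 °C leaves crystals, drop to 10%.

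Keep strand from every condition for polarized microscopy and XRD, because Raman can miss the last few percent. Remove the probe while the polymer is soft, as solidified melt can damage its window.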